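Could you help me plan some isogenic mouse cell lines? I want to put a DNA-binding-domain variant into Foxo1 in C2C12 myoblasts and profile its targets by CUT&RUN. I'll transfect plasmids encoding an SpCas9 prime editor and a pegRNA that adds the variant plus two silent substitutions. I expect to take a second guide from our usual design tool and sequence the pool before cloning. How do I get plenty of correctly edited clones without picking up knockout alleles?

Spend your effort on the second guide, starting with which PAMs your tool searches. Most searches stop at NGG because SpCas9 recognizes NAG poorly. However, with plasmid delivery and silent substitutions, an edit-matching (PE3b) guide at NAG lifts editing roughly 1.4-fold over no nicking guide at a minimum of one site in a mouse cell line, with indels far below 1%. Foxo1 may respond differently, so I would proceed as follows.

1. Write out the edited allele with all three substitutions. Find guides that would nick the strand opposite the pegRNA's nick and whose spacers match the edit, allowing NGG or NAG.

2. List the ordinary NGG PE3 guides too. They can nick before editing and so risk more indels, but one may still be your best option.

3. Decide what indel frequency your cloning effort can tolerate.

4. Transfect C2C12 cells in triplicate with the NAG candidate, your best NGG candidate or a non-targeting guide. Use the same editor, pegRNA and total guide amount in every well, and keep untreated cells for background.

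5. Sequence across both nick positions, counting precise edits and indels separately. Discard conditions above your indel limit and take the highest editor among those left. If that is the non-targeting condition, omit the nicking guide.

6. If the winner is clean but inefficient, screen dead guides about 30–60 bases from the pegRNA on either strand. Their 14–15-base spacers are intended to bind without cutting. The best give about 1.2 to 2 times the editing, at the price of a third guide and a screen for this target. They can still direct cutting of purified DNA, so measure indels again with one present.

Then sort single cells from the winning combination, genotype them, and use clones with the intended edit and no indel alleles for CUT&RUN.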